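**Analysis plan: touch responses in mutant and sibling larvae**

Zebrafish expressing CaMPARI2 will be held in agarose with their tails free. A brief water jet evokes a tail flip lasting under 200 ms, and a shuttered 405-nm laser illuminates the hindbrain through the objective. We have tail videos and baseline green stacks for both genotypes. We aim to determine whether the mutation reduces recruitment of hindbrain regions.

The shutter will open 750 ms after each jet and close 250 ms later. Opening it as the tail comes to rest would probably give weak, uneven labeling that could hide a genotype difference. Conversion is best around 500-750 ms after a brief stimulus, possibly because calcium must accumulate and the indicator changes state slowly.

That range comes from free-swimming acoustic escapes, and findings elsewhere are mixed. We will therefore pilot 250, 500, 750 and 1,000 ms in about ten siblings each. If another onset gives stronger, more consistent enrichment in prespecified reticulospinal regions, both genotypes will use it.

Each larva will receive about 100 jets, 45 s apart, with irradiance measured at the sample and set near 1.1 W/cm². Each genotype will have its own controls, whose pulses finish as the jet starts. We will confirm that flip rates match between schedules and that the target cells show green expression.

After atlas registration, the outcome will be log2(R / median R of same-genotype controls), where R is the regional red/green ratio. Genotypes will be compared with fish as the replicates.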